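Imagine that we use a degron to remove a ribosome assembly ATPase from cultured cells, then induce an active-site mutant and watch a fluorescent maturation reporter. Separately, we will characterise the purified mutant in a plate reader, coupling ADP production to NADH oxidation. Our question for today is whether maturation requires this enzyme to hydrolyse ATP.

Count enzyme-bound ADP before interpreting any rescue. Your plate reader sees only released ADP. If this mutant splits one ATP and keeps the products, as human RIOK1 D324A probably does, it could look dead while performing the chemistry that maturation needs.

So run a single-turnover time course with alpha-labelled ATP, denaturing each sample. Compare wild type, mutant and a binding-deficient control, with and without particles. If the mutant's ADP exceeds the control's, drop the label "dead" and try buffer, ATP and non-hydrolysable AMP-PNP on stalled particles next.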